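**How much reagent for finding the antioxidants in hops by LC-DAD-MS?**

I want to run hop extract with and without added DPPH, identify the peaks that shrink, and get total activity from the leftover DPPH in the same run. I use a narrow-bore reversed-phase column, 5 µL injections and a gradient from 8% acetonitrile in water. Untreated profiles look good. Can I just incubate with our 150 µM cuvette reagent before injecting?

**Best answer:** That is probably much too dilute. In a cuvette you read the radical directly, but here it must survive a water-rich separation, which turns some of it into reduced DPPH-H. You can lose the whole peak at 1 mM with no extract present, so its absence would say nothing about your hops.

Make six methanolic DPPH solutions, evenly spaced from 0.5 to 3 mM, and put 5 µL of each through your hop gradient. Leave out any acid you normally add for MS, as acid can create extra peaks and impair resolution of the two forms. Integrate DPPH-H, which comes off first, at 330 nm and the radical at 517 nm. The radical/DPPH-H ratio climbs while system losses dominate and then settles. Pick a final concentration in the settled region, provided the detector is still linear there.

I would begin at 2.5 mM and increase the extract accordingly. Support for that number is limited to a single setup, so repeat the series whenever you change column, gradient or injection volume.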